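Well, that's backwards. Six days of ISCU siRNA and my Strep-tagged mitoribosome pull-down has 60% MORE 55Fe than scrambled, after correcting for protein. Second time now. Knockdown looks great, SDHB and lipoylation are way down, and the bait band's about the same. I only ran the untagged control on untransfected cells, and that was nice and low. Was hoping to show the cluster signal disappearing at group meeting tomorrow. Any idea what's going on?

My best bet is that the knockdown has loaded the mitochondria with non-cluster iron, and some is coming down with your ribosomes. Losing ISCU activates the iron starvation response, so cells import more 55Fe, which accumulates in mitochondria as poorly soluble deposits. These can stick to resin or RNA and swamp a real loss of cluster, so the rise isn't evidence against one. Your untagged control can't exclude this, because those cells were never iron loaded.

Two other effects could contribute. Greater uptake may raise the specific activity of the iron pool, making any remaining clusters hotter. Also, a steady bait band doesn't guarantee equal recovery of assembled ribosomes, and correcting for protein could inflate the result if partners were lost.

Today, compare uncorrected bead counts and count any leftover lysate or mitochondria per milligram of protein. If the input rose threefold and the pull-down only 1.6-fold, overload looks likely, although that ratio doesn't prove cluster loss. If there's time, blot the pull-downs for two other ribosomal proteins.

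This artifact varies between labs, so check it with tagged and untagged cells, each with scrambled and ISCU siRNA. Clear the lysates at 20,000 g for 15 minutes and elute with biotin or desthiobiotin as your resin requires. High counts in the untagged knockdown would confirm carryover, but don't trust subtraction to correct it. A low result still leaves iron stuck to the ribosome itself, so wash half of each sample with about 1 mM deferoxamine. Avoid EDTA, which strips the magnesium holding ribosomes together. Harvesting at day three or four may also reduce overload. If it remains ambiguous, check whether the counts follow the ribosome on a sucrose gradient.

To see the signal disappear, deplete the ligating subunits instead, covering all three clusters and keeping your tag on a nonligating subunit. Counts should fall toward background without iron overload. Confirm that lysate 55Fe per milligram stays level, and blot for partners, since assembly can suffer too. Then test cluster-ligand mutants against a wild-type rescue.

For tomorrow, show both experiments alongside the SDHB and lipoylation blots. You can say that Fe-S synthesis is clearly impaired, that recovered iron rose twice, and that you suspect overload, have a control to test it, and will deplete the ligating subunits next.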